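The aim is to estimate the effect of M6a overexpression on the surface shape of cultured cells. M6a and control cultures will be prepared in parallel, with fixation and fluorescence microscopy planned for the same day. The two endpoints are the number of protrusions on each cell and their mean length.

Both endpoints will come from M6a's fluorescent tag, because DiI's partial labelling of fixed M6a tubules risks understating the effect. Controls will express a similarly tagged, non-tubulating membrane protein, matched for expression and surface delivery. Fixation will precede any antibody.

Since fixation can itself eliminate or shorten protrusions, about 5–10 cells per group will be traced before and after it. A decline in either endpoint, in either group, exceeding retracing error and normal fluctuation will commit both groups to live imaging. Absent that, we will analyse fixed cells.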